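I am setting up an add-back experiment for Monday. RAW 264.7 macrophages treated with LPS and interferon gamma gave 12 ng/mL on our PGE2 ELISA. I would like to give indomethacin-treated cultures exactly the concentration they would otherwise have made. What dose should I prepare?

A dose copied from that reading could be too high, probably because the antibody also detects other cyclooxygenase products. Treat the kit as a relative prostaglandin readout, and send snap-frozen supernatant for liquid chromatography with tandem mass spectrometry. Request 2–3 ng of PGE2-d4 per mL before extraction and confirmed separation from PGD2. Calibrate the PGE2/PGE2-d4 area ratio against standards, divide by sample volume, and dose accordingly (1 ng/mL is 2.84 nM). Findings differ among labs, so test your kit by measuring matched aliquots both ways.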